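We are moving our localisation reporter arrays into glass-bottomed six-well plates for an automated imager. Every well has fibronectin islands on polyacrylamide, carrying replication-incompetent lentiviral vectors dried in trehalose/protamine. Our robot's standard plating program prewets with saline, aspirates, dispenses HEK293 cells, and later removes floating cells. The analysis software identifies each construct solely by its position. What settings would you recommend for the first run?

Delete the prewetting, aspiration and floater removal steps. Those operations look like cleaning, but they can put the wrong construct on an island, which your software would then mislabel. Left alone, dried vector largely remains at its printed position. Moving liquid may redistribute it or dislodge cells that have picked it up.

1. Store the plates on ice and seed on the printing day.
2. Program one gentle addition of cells in complete medium to each dry well, at roughly 40% confluence.
3. Pause for 30 minutes at room temperature with the plate stationary.
4. Transfer it smoothly to 37 °C and 5% CO₂, retaining that medium. The repellent background will restrict growth to the islands.
5. Image on day two or three, before the cells form easily detached mounds.

Support for omitting washes is only qualitative, so test your robot by running the old program on a spare plate from the same batch. Leave some islands without vector in both plates and compare the proportion of cells that fluoresce there.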